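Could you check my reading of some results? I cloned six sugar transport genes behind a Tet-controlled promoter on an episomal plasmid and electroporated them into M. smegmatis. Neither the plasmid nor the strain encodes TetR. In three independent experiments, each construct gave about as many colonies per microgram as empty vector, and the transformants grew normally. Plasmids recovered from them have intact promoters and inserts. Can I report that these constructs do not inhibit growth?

Yes, you can. Negative results from a Tet promoter are doubtful when the cells contain TetR, because anhydrotetracycline may lift repression only partly and leave the protein below its inhibitory threshold. Your cells have no TetR, so there is no repression to lift, and adding inducer would tell you nothing more.

Go ahead with the ordinary comparison. Tabulate each construct's transformation efficiency and growth relative to empty vector, show the replicate scatter, and mention the sequencing. Then report all six genes as non-inhibitory at the expression achieved.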